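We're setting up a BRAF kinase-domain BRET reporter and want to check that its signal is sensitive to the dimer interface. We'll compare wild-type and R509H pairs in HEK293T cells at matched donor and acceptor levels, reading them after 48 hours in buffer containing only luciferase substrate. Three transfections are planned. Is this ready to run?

You'll be interpreting a signal lost through mutation, so it's fair to ask what else the mutation removes. A second defect misleads when the readout depends on it too, because the whole drop is then assigned to the first.

R509H does have one. It binds type I inhibitors about four- to sevenfold more weakly, so a lost response to those drugs can reflect poor occupancy as well as poor pairing. That error needs an inhibitor in the experiment. Your wells contain only substrate, and you're measuring basal association, so there is no inhibitor occupancy to differ between constructs.

Go ahead with your three transfections. Subtract donor-only background as usual, compare the pairs at matched expression, and read a lower R509H signal as sensitivity to the interface.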